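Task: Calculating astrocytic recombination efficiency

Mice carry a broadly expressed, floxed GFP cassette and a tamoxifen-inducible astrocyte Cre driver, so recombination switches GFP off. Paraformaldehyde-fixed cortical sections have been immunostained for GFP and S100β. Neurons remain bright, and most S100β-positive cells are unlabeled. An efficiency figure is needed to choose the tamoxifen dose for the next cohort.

The usual calculation treats every GFP-negative astrocyte as recombined, but fixation can leave expressing astrocytes unstained while neurons stay bright, inflating efficiency. First validate detection in Cre-negative reporter mice. Before blocking, heat sections for 15 minutes at 80°C in 0.1 M Tris (pH 8.0) with 50 mM glycine. Compare the GFP-positive share of S100β cells with that in unheated neighbors, imaged identically. Evidence is sparse, so let this check decide. If the share increases and reporter-free tissue stays blank, heat sections from every group before scoring GFP loss.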